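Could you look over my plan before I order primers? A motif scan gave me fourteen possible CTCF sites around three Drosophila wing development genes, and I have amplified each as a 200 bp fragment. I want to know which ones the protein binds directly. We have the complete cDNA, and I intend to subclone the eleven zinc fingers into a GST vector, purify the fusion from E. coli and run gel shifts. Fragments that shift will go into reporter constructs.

Order primers for the entire coding sequence instead. The isolated fingers can fail to shift sites that full-length Drosophila CTCF binds, so your plan could drop good fragments. Residues outside the fingers may assist binding, or the fragment may fold less well.

E. coli can make enough active full-length GST-CTCF for this job. Check that your purified fusion is intact, with a calculated mass near 120 kDa, and try cooler induction if it degrades.

Start with 0.2 µg per labelled fragment in a binding buffer containing zinc and poly(dI-dC). After 15 minutes at room temperature, run a 3.5% native polyacrylamide gel in TAE at 4°C and 12 V/cm for three hours. Include GST alone, a known site and an unrelated fragment.

Drop a candidate only if it stays unshifted throughout a full-length titration that shifts the known site. If you also make the short fusion, treat its negatives as inconclusive. Test occupancy separately by chromatin immunoprecipitation before claiming that CTCF sits at these sites in wing discs.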